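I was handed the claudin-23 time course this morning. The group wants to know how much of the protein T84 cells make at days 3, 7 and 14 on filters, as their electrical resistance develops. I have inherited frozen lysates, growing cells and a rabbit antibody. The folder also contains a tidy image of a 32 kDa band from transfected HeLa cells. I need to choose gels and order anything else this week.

My first question is where the T84 band will be. That HeLa image shows claudin-23 without other claudins around it. In T84 cells I should anticipate about 130 kDa, probably because it travels as an oligomer that SDS fails to separate. A strip cut around 32 kDa could look empty at every time point.

I will therefore order gradient gels, check transfer from 15 to 250 kDa, and keep the membrane whole. HeLa lysate will be my monomer marker.

The high position rests on one line and one antibody, and my preparation may differ, so I need my own identification. I will order two independent shRNAs and a non-silencing control, then harvest all three at day 14, since differentiation itself raises expression. Whichever bands drop with both hairpins are the ones I will measure across the time course. Staining at the junctions should drop too.

Although 130/32 is about four, that would not prove a tetramer. I would write "knockdown-sensitive band consistent with an SDS-stable oligomer" and record my lysis buffer, reductant and heating.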